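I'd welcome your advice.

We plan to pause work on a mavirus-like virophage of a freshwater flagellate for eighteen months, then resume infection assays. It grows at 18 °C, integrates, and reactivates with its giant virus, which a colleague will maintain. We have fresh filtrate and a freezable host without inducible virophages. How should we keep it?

Reply

A pause that long suggests freezing, and routine temperature treatments can ruin fragile functions in otherwise intact material. Heated plasma still feeds mosquitoes, for example, but no longer raises transcripts from their symbiont Wolbachia.

Your filtrate could likewise thaw full of DNA yet infect nothing, costing you the isolate. Free mavirus-like particles from Cafeteria reportedly do lose infectivity when frozen. Comparing fresh and thawed dilutions would settle it for yours.

Meanwhile, bank it inside cells. Filter out the giant virus, allow a week for integration into your spare host, then clone and cryopreserve qPCR-positive carriers. Before pausing, verify that you can recover it from a vial by giant-virus induction and one low-dose amplification.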